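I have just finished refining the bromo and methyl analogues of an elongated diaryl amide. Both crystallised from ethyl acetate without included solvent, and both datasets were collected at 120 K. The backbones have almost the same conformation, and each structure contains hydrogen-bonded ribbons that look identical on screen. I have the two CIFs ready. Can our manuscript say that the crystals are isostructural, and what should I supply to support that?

Establish that the match accounts for every molecule and continues from one double layer into the next. Identical ribbons cannot show this, and you will need two programs because each can overstate similarity in its own way.

1. Select corresponding backbone atoms in XPac and run it with the default tolerances. If it finds a 3-D construct, meaning a shared arrangement that repeats in three dimensions, display it and look for omitted molecules. A construct made of alternate molecules still counts as 3-D. Neither your solvent-free crystals nor a low dissimilarity index, x, excludes this.

2. Load both CIFs into Mercury's Crystal Packing Similarity tool and allow molecular differences. Begin with tolerances of 20% on distances and 20° on angles. Use at least 20 molecules, or 30 if your amides are very elongated and your computer can manage it. The default 15 may all belong to one double layer and match perfectly despite different stacking.

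3. Rotate the overlay to verify that it reaches outside a double layer, and enlarge the cluster if it does not. The suggested sizes are only a practical guide. Examine borderline mismatches to decide whether the tolerances suit your compounds.

4. Note the number matched beside the root-mean-square deviation (RMSD). Like x, the RMSD ignores unmatched molecules. Put the unit cells in a common setting as well, and investigate any doubled axis.

If both tests pass, write: "The crystals are isostructural, sharing a 3-D construct that includes all molecules (x = [value]), with [N] of [N] molecules overlaid (RMSD = [value] Å)." Add your atom selection and tolerances. With the XPac result alone, claim just a shared 3-D construct. Should the programs disagree, describe the common subset or layer and explain how the rest differs.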